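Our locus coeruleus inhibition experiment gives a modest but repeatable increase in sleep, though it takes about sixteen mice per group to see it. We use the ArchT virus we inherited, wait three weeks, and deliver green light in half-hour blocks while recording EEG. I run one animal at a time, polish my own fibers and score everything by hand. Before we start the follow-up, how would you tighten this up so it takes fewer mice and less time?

I'd first check that the locus coeruleus stays silent for the whole half hour. ArchT inhibition can fade over minutes, so you may be diluting a large effect.

1. Split your existing data into five-minute bins. An early effect that disappears suggests fading. Confirm with an optrode in two or three mice, or use pupil constriction as a rough screen.

2. Check TH colabeling and fiber placement in your old brains. If coverage is patchy, buy fresh virus, inject bilaterally and wait four to six weeks.

3. If firing escapes, try two-minute blocks or pilot stGtACR2 at 1 to 3 mW of blue light. hM4Di is simpler if timing doesn't matter.

4. Test during the dark phase, when there is more room to increase sleep. Give each mouse three or four counterbalanced light and sham sessions, and keep fluorophore controls because warming can alter sleep.

5. Record four mice at once, and buy ready-made cannulae.

6. Score automatically with AccuSleep or similar, validated against your hand-scored files, and review uncertain epochs blind.

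Size the follow-up from the pilot, with one primary outcome such as NREM minutes. A paired effect of one standard deviation needs about ten mice for 80% power, though the comparison against controls may need more.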